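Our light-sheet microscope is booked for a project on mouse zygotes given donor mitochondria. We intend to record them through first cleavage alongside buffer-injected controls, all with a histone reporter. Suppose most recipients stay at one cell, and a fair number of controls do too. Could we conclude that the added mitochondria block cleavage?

Best answer: Not yet. Sharing a microscope cancels imaging stress only when both groups are equally vulnerable. Mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex mostly stall before anaphase in confocal movies, but escape that arrest unfilmed. Whether this extends to zygotes or light sheets is unsettled, so start by checking. Keep reporter-injected recipients and controls in the incubator, and count cleavage when you score their recorded siblings. Blame the mitochondria only for whatever deficit against controls remains in embryos that were never recorded.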